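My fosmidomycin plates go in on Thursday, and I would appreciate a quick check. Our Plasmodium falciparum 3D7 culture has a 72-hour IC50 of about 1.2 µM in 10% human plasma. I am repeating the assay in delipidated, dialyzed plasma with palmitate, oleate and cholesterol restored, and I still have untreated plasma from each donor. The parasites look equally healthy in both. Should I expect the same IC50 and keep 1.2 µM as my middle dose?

Center on 0.4 µM instead. Even 10% plasma supplies salvageable lipid, probably geranylgeraniol, that blunts fosmidomycin, and your supplements cannot replace it. Healthy cultures conceal this because untreated parasites make their own isoprenoids.

Use twofold steps from 0.025 to 6.4 µM, widening if either plateau is missing. The expected threefold drop has limited support, so run each donor's whole plasma alongside and take the geometric mean of IC50(whole)/IC50(delipidated).

Do not report the lower value as salvage-free potency. Some protection survives extraction, and lipid-rich albumin medium supplies prenols too.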